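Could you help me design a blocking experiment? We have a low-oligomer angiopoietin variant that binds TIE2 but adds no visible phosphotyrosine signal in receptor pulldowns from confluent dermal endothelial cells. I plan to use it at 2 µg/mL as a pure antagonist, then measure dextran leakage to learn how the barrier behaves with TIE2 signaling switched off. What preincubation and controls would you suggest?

First establish that the variant leaves TIE2 off. It could activate a small receptor population at cell borders that your pulldown averages away. You would then be measuring leakage with signaling still running at the barrier itself.

1. Prepare fully confluent coverslips. Apply the variant for one hour, from 200 ng/mL up to your blocking dose. Run vehicle, angiopoietin-1 and angiopoietin-2 alongside it.
2. Fix and immunostain for TIE2 and its phosphorylated Tyr992, counterstaining nuclei. Hold microscope settings constant and below saturation.
3. Have a blinded colleague draw several hundred random junctions per group without seeing the phospho images.
4. Make the deciding measurement by subtracting backgrounds and dividing phospho-TIE2 by total TIE2 in each outline. Compare with vehicle over at least three independent experiments, using one summary value per condition from each.

A reproducible increase means you have a weak agonist, so use TIE2 knockdown for your barrier question. If imaging is negative and the controls work, choose the preincubation by testing blockade of angiopoietin-1.

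Experience with this readout comes from TIE2-overexpressing umbilical vein cells, so verify that knockdown removes the staining in your dermal cells.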